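An enzymologist naturally assumes that a chain which leaves an anion-exchange column with the starting material hasn't grown. But when an enzyme alternately adds neutral sugars and charged units, their effects on retention can cancel. Short products then hide in the starting peak, and a working enzyme looks dead.

A brain spectroscopist likewise assigns one familiar magnetic resonance peak to myo-inositol. In mouse lumbar spinal cord, that peak is probably mostly glycine, which resonates at almost the same frequency, so myo-inositol can be overstated. In both fields, one measurement lumps two species under the more familiar name.

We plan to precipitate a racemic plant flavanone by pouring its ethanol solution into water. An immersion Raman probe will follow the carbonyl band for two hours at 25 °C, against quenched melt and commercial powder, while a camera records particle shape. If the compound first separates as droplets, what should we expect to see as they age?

This plan also sorts material along a single axis, where a product can hide behind its precursor. Conversion to the commercial form should show, provided its band differs from the melt's. Conversion to another polymorph might leave the band unmoved, like the extended chains' peak, and be misnamed, like glycine. You could then see two uneventful hours and overestimate the amorphous lifetime.

Agreement with the melt weighs only against measured crystal forms, and roundness adds little, since crystals can inherit a droplet's shape. This happens in a drug precipitate. For the flavanone it is a suspicion, to be settled as follows.

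1. Withdraw suspension, sediment and wall deposits separately, at once and at intervals.
2. Examine them wet between crossed polarizers, rotating the stage, or by diffraction. Second harmonic imaging misses the centrosymmetric crystals that many racemates form.
3. Compare entire spectra, including the C–H stretches.
4. Assign amorphous material only where everything matches the melt and no order is detected.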